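Three hours in drug-free medium is what it takes to see clearly that illudin S slows DNA copying in a damage-sensitive mutant. Measured immediately, as one would after ultraviolet light, the mutant looks almost normal, probably because the drug needs activating first.

I have also read that Toxoplasma repair mutants can survive atovaquone yet leave no visible patches in host cells by the usual seventh day. They grow slowly and need about twelve. Both readouts confuse "not yet" with "never" by borrowing a faster case's timing.

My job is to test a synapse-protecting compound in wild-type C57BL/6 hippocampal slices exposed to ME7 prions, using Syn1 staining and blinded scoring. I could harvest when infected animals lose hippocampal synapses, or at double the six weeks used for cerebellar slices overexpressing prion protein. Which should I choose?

The second option borrows in just that way, with overexpressing tissue as the fast case and my slices as the possible stragglers. If controls were still undamaged, I might throw away a protective compound.

I will follow the animals. Wild-type CD1 cerebellar slices with RML roughly do so: prions plateau near day 77, loss of neurons and synapses is seen only from day 140, and cultures survive long enough for comparisons on days 140–168. Those dates may not hold for my region and strain. I will therefore pilot infected and mock slices every four weeks, aiming for 24 weeks, and schedule the compound comparison where Syn1 clearly separates them.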